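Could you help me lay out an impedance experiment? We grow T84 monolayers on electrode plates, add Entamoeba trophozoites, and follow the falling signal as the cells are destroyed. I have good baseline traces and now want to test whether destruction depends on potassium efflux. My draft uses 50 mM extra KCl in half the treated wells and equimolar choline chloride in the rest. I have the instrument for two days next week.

Spend those wells on concentration series. Choline chloride and NaCl can each block much of the killing at 50 mM, leaving traces that resemble KCl even when potassium is several times more potent.

1. Test all three chlorides in twofold steps between about 1.5 and 50 mM added, alongside plain medium. Include potassium sulfate at half the molarity.
2. Add salts just before trophozoites. Pair every condition with amoeba-free wells, since salt changes conductivity and may injure cells. Exclude harmful doses.
3. Take the one-hour signal loss relative to those partners, calling the loss in plain medium 100%. Confirm lysis by LDH release, because detachment also lowers impedance.
4. Fit loss = B + (100 − B)/(1 + (c/IC50)^h), where c is added cation, B the floor, h the slope and IC50 the midpoint.
5. Divide each control's IC50 by KCl's. Look for ratios confidently above one and matching potency per potassium for sulfate and chloride.

Published support is narrow, so rely on your own T84 curves. Before attributing protection to host efflux, silence host channels and check that potassium loss precedes lysis.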